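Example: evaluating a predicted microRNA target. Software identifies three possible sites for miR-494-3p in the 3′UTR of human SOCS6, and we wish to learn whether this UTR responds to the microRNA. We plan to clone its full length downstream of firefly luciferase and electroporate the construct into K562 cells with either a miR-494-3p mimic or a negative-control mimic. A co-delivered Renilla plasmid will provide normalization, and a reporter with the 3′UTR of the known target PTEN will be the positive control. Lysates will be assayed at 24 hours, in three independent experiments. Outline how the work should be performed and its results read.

A misleading result with satisfactory controls would most plausibly arise if the mimic affected something shared by both reporters, such as the firefly coding sequence, its promoter or Renilla expression. The PTEN ratio would fall as expected, and the SOCS6 ratio would fall for a reason unrelated to its UTR. Such an effect would need to reach roughly 20 to 30% to resemble typical microRNA repression. General changes in delivery or viability largely cancel in the ratio, and a selective effect that large is possible but not especially likely. Including the firefly vector without an inserted UTR measures it cheaply.

The controls also cannot show whether repression comes from binding at the predicted sites or through another regulator altered by the mimic. Reading at 24 hours limits indirect effects, and either route would still mean that the UTR responds. The distinction matters only for a claim of direct targeting.

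The work can proceed as planned. The full-length UTR should be sequence-verified, and each firefly construct electroporated with a fixed, smaller amount of Renilla plasmid and equal concentrations of either mimic. At 24 hours, background-subtracted firefly is divided by Renilla, with the raw Renilla values checked for a systematic shift. Each construct's ratio with miR-494-3p is then expressed relative to its own negative-control ratio within each of the three experiments. A reproducible fall for SOCS6, with PTEN repressed and the empty vector steady, shows that the SOCS6 3′UTR responds to miR-494-3p. An unchanged SOCS6 ratio with PTEN repressed means no detectable response under these conditions, whereas failure to repress PTEN makes a negative result uninformative. Loss of repression after mutating the three seed matches would establish direct targeting, and regulation of endogenous SOCS6 would require measuring its own RNA or protein.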